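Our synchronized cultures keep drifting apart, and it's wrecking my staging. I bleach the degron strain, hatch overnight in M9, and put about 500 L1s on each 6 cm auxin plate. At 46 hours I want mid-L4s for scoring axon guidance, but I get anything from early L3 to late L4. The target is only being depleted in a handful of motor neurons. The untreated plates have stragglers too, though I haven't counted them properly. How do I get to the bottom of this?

My best bet is uneven recovery from L1 arrest or uneven feeding. Depletion in a few motor neurons is unlikely to spread development this much, especially with stragglers on untreated plates.

- Overbleaching and prolonged starvation both produce stragglers. Use well-fed young adults and fresh bleach, stop when most carcasses break open (about 4 to 6 minutes), and wash at least three times. Hatch for a fixed 16 to 18 hours at 20°C, rocking with plenty of air.
- Five hundred worms can exhaust a thin lawn, and auxin can inhibit bacterial growth. Plate 150 to 200 on concentrated OP50. At around 4 mM, lawns may grow better on water-dissolved K-NAA than on IAA or NAA from ethanol stocks. Before switching, score your axon phenotype on both K-NAA and IAA, since they can give different results.
- Auxin or its solvent may add a delay. Match the ethanol in your controls and try a lower dose, checking that depletion holds.

Split one bleach across auxin and vehicle plates at 150 and 500 worms, with the TIR1-only strain alongside. Keep them unstacked on one shelf and stage 50 per plate at 46 hours. Spread everywhere points to synchronization, spread only at 500 to food, and spread on auxin in both strains to the treatment. If only the treated degron strain lags, check for depletion outside those neurons.

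If the spread persists, skip bleaching and use a one to two hour egg lay, allowing roughly 8 to 12 extra hours. Either way, pick mid-L4s by their Christmas tree vulva before scoring.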